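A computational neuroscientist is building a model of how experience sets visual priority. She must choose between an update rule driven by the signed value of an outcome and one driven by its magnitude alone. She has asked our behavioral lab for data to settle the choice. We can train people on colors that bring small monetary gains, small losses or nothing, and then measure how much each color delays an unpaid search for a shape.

Each training trial ends in a successful selection, with mean payoff C, or a miss, with mean payoff M. The value of selecting is therefore I = C − M.

Her rules disagree clearly only where I is negative. Charging 5¢ for success and 15¢ for failure gives I = +10¢, so both can predict capture.

Hence fix M = 0 for all colors and place the cost in C. For loss, use 0.8(−10¢) + 0.2(+10¢) = −6¢. Swap the probabilities for gain, giving +6¢, and hold neutral at zero. A perfect maximizer would abandon loss trials, but people told merely that they can win or lose still answer most of them.

Learning opportunities equal presentations multiplied by accuracy. Since loss accuracy dips, always present the color with the fewest successes, which keeps the totals within one.

Finally, a miss could conceal detection followed by refusal. That predicts loss capture, chiefly among people who name color when asked to explain their payoffs, so test that interaction before fitting. Gain capture without loss capture, relative to neutral, would favor signed value for small monetary stakes, without establishing suppression.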